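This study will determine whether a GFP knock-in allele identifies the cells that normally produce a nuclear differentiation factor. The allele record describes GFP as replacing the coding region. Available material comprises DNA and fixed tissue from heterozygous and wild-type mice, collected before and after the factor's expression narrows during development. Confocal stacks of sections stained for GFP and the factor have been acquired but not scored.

Scoring will wait until the stains are shown to be independent. Any native fragment left in frame with GFP could bind the antibody, producing overlap regardless of fidelity.

Single planes from both genotypes will be compared at standard and higher gain, looking for cytoplasmic staining that traces GFP and for faint endogenous nuclei. The junction between the 5′ untranslated region and GFP will be amplified, sequenced, translated and checked against the immunogen. Any fusion will be expressed in factor-negative cells and stained alongside plain GFP.

If the reporter lacks the epitopes and staining matches wild type, direct overlap will be the endpoint.

If the antibody recognizes the reporter, overlap will be excluded. An independent cell-type marker will instead be paired with the factor in wild types and with GFP in age-matched heterozygotes. For each pairing, double-positive counts will be divided by all factor-positive or GFP-positive cells for composition, and by all marker-positive cells for coverage. Agreement in both fractions across the developmental change will support fidelity at the population level only.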